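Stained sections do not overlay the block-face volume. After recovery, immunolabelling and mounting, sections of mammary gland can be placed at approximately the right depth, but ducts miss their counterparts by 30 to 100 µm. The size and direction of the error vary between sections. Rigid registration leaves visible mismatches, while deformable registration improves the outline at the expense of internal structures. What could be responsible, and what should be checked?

The likeliest cause is uneven distortion during staining and mounting. Fat and fibrous ducts stretch and shrink differently, so a registration driven by the outline pulls the interior out of place. Next most likely is a depth or tilt mismatch, since oblique ducts shift sideways with depth and optical block-face images may come from below the cut surface.

Mark 15 to 20 matching duct branches and vessels in a few sections, fit an affine transform and inspect the residuals. Neighbouring points shifting together suggest distortion, while abrupt changes suggest folds or tears. Branches appearing or disappearing indicate the wrong plane, so search adjacent depths and small tilts first. Check for sections mounted face down too.

Once the plane is right, use a thin-plate spline in Fiji's BigWarp with internal landmarks, keeping the block-face image fixed. Leave several landmarks out of the fit to measure the real error. If that remains too large, register each region of interest or torn piece separately.

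For the next batch, mount sections before staining if antibody penetration allows, and use aqueous mountant with a spacer. Imaging a few straight after cutting and again after mounting will show where the distortion enters. If the embedding medium stays attached through staining, mix in fluorescent agarose beads that span several cuts. Matching at least 20 per section to the volume gives the plane, orientation and affine fit independently of the tissue, though local distortion still needs internal landmarks.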